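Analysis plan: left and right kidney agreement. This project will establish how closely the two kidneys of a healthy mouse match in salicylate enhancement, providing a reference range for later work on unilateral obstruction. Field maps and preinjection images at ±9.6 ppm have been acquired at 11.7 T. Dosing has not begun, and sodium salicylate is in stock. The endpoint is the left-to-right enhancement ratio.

Weak enhancement makes a ratio unstable, so agent selection will precede estimation of the range. Aspirin DL-lysine will be the lead candidate. Phantom screening would reject it, but esterases rapidly convert it to salicylate in the animal. It is expected to enhance kidneys sooner and approximately three times as strongly as the stocked salt. Defaulting to that salt could therefore widen the range through noise alone.

As this advantage is provisional, pilot animals will receive one compound or the other, freshly prepared at 300 mM, as 100 µL intravenously. Tolerability will be verified.

Each session will include a B0 map, baseline frames and an unsaturated reference, followed by 60–70 minutes of alternating offsets (6 µT, 3-second saturation, 10-second repetition time). Enhancement will be defined as ST minus mean baseline ST, where ST is one minus the +9.6 ppm signal divided by the reference.

The agent with better contrast relative to noise at 30–40 minutes will be adopted, and ratios will use that interval. Muscle should remain near baseline. Performance in obstructed kidneys will require separate validation.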